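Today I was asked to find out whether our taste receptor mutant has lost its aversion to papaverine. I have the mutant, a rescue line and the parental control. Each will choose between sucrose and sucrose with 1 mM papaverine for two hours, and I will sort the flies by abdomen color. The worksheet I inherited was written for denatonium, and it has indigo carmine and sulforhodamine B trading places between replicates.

That part of the worksheet has to change, because indigo carmine can lose visibility in papaverine food. If my mutant happily eats blue papaverine, those flies could look empty, or purely red if they also ate plain food. I might conclude that the mutant still avoids the compound, or discard its plates for poor feeding.

All three genotypes will therefore get 0.5 mg/mL sulforhodamine B in the papaverine food and 0.25 mg/mL indigo carmine in the plain sucrose, on every test plate. Only the positions will alternate. Since this leaves dye preference uncancelled, each genotype also needs plates of red versus blue sucrose.

My index will be (red − blue)/(red + blue + purple), with avoidance below zero. I will list the colored fraction separately and accept plates where it reaches 50%.

The fading is only a qualitative observation, so I will compare each dye with and without papaverine, fresh and after the full storage and feeding time. I will also dissect flies given each food alone to make sure I can see their meals.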